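**Locating a membrane protein that you also want to deplete**

A degron-tagged membrane protein can appear in the wrong place while the cells grow normally. Using one line for both imaging and depletion therefore risks naming the wrong organelle.

In Toxoplasma, a putative multipass transporter with a small C-terminal epitope tag marks the inner membrane complex of forming daughter cells. Depleting it disrupts this organelle, mainly in mature cells. With an auxin-inducible degron cassette at the same terminus and no auxin, it accumulates transiently near the nucleus and shows at its destination only on overexposure. Growth and shape are normal. The evidence for the shift is only qualitative, but neither healthy cells nor a terminus that tolerates small tags guarantees correct location.

The cause isn't established. The degron may disturb processing and trafficking, or the difference may come from the epitope, untranslated region or parental strain. A small, correctly delivered pool might explain the normal growth.

**What to do**

1. Make a separate small-epitope knock-in for localization. Both 2xTy and 3xTy work for this transporter.
2. Image it beside the untreated degron line, with a marker for the expected destination. Include a long exposure to reveal faint pools. Compare matched stages, because even the Ty-tagged transporter lies near the nucleus in extracellular parasites.
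3. If the lines disagree, provisionally favor the small tag, especially when its location fits the depletion phenotype. It is still a tagged protein, so check another tag position if doubt remains.
4. Judge depletion separately. Check for normal untreated growth and shape, efficient degradation, rescue by a degron-free copy and agreement with an independent knockdown. The misplaced transporter fusion passes these checks. It is depleted within an hour of adding auxin, whereas RNA-level U1 knockdown, which preserves the location before induction, takes about a day.
5. For molecular comparisons, include parental and degron cells, each with and without auxin. The untreated degron line differs in lipids from its auxin-treated parent, and that pairing alone cannot separate strain from auxin effects.

**Limits and decision**

This is known for one protein carrying mAID-3HA. Whether other membrane proteins, organisms or degrons behave this way isn't established, so make the comparison unless the fusion matches an independently established location.

If your two lines agree, there is no sign of a degron-specific shift, though an artefact common to both remains possible. If they differ, take the working location from the small tag, and keep the degron line for depletion once its phenotype is validated.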